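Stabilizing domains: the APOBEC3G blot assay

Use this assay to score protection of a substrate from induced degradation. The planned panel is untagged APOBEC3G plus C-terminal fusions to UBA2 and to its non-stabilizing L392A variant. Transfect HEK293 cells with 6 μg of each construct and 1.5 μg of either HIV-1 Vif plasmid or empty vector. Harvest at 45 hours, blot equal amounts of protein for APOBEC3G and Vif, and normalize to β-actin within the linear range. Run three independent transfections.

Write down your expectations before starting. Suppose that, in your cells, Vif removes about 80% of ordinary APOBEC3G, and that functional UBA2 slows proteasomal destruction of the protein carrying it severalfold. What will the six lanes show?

Vif binds APOBEC3G's N-terminal domain and recruits a ubiquitin ligase, marking it for the proteasome. A small C-terminal domain is unlikely to obstruct that binding, and the L392A fusion adds the same length, so protection from tagging alone would appear there too.

Expect strong APOBEC3G bands in all three empty-vector lanes, with the fusions running roughly 5 kDa higher and the UBA2 fusion possibly stronger. With Vif, untagged APOBEC3G and the L392A fusion should fall to about 20% of their paired controls. The functional UBA2 fusion should retain roughly half, showing clear but partial protection. Vif appears only in its three lanes, and β-actin stays even throughout.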